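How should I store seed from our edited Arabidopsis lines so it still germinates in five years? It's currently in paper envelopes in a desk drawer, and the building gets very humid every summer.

Dry the seed, seal it with silica gel and refrigerate it at 4°C, where it should comfortably last five years. Move it soon, because humid summers age seed quickly.

- Dry the envelopes for two weeks at room temperature in an airtight box with plenty of indicating silica gel.
- Transfer the seed to labeled screw-cap tubes inside a sealed jar of fresh gel, replacing the gel when it changes color.
- Keep a dried backup of each line in a separate freezer at -20°C.
- Let containers reach room temperature before opening, to avoid condensation.

Since the seed may already have suffered, sow about 50 per line now, stratify for three days at 4°C and count germination after a week. Regrow anything below about 80%, and retest every two years.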